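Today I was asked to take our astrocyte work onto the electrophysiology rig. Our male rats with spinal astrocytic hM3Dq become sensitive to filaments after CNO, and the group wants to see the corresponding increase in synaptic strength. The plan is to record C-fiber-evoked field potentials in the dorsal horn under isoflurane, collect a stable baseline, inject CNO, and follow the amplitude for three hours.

I should expect depression from that plan. Our behaving rats supplied their own touch and movement input as activation began, which appears to be what turns the effect into potentiation. A rat on my rig supplies almost none, so I must provide it.

I will pair CNO with five minutes of sciatic stimulation at 50 Hz, using 0.1 ms pulses at an intensity that I verify recruits only Aβ fibers. I will also run CNO alone and stimulation alone. Pairing should raise the amplitude, CNO should lower it, and stimulation must leave it unchanged.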